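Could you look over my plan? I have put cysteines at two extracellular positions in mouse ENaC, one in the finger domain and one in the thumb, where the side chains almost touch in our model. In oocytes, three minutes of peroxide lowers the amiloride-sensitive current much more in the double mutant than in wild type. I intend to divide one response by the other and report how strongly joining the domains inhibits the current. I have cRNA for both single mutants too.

Inject those single mutants. Peroxide can strongly inhibit through one unpaired cysteine, and dividing by wild type would credit that loss to your link. Run all four constructs as follows.

1. Check for spontaneous bonds with 10 mM DTT for two to five minutes. If only the double mutant responds, reduce and wash before oxidizing.
2. Give fresh oocytes 1 µM copper sulfate for about 40 seconds, starting with wild type. This can link the pair while sparing the controls. A link's effect should survive washing and reverse with one minute of 10 mM DTT.
3. Give other oocytes 0.045% peroxide for three minutes, a one-minute wash and two minutes of DTT. Extra loss in a single mutant that resists DTT signals a side reaction.

With R as amiloride-sensitive current after treatment divided by before, inhibition from linking is approximately 1 − R_double/R_expected, where R_expected = R_single1 × R_single2/R_wildtype. Report it as a whole-cell change, using the reagent that disturbs the controls least. The copper recipe rests on one pair, so your controls must confirm it.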